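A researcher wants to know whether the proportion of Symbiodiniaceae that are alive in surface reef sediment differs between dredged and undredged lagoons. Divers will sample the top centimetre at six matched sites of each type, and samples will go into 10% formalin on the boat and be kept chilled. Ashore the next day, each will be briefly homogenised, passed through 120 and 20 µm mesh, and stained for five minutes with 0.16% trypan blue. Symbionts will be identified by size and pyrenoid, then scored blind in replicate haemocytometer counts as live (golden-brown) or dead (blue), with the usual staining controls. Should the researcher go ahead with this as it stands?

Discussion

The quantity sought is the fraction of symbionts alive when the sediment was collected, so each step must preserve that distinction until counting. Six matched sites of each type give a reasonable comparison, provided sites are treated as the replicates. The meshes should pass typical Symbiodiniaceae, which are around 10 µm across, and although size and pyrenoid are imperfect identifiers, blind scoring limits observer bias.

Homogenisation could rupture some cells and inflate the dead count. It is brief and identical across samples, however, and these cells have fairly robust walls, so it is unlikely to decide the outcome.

Fixing before staining needs more thought, because the method fails if formalin makes every cell take up dye. That is easy to test by fixing healthy and heat-killed symbionts and carrying them through the same storage and processing as the sediment. The outcome is not something reasoning can predict, but limited experimental evidence points to a favourable one. After 10% formalin, Symbiodiniaceae that were alive reportedly remain golden-brown in a brief trypan blue stain, and previously dead ones turn blue. This may not hold through long storage, but these samples wait only a day.

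The researcher should proceed as planned, making sure that the usual controls are fixed in this way and separate clearly before the lagoons are compared.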